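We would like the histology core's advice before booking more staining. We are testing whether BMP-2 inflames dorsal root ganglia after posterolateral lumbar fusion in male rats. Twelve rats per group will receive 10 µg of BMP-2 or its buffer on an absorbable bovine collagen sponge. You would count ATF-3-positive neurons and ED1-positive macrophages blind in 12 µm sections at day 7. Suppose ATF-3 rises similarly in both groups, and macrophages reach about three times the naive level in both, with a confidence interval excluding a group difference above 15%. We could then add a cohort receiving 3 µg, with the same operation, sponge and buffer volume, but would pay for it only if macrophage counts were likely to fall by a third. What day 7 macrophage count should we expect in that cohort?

A lower dose suggests less inflammation, but only if BMP-2 is causing it. Our buffer group already takes the dose to zero, and its macrophages still reach three times the naive level. The matching ATF-3 rise also points to something shared, such as surgical exposure, decortication or the bovine sponge, although we cannot separate those here.

To justify the cohort, we need a fall from 3 to 3 × 2/3 = 2 times naive. Even granting BMP-2 the largest effect the interval allows, removing all of it would give about 3 × 0.85 = 2.55 times naive. Removing only part should do no better.

Could a ceiling be hiding a BMP-2 effect? If the operation already saturates recruitment, or our ability to count crowded cells, it will do so at 3 µg too. Could the protein have been inactive, or failed to reach the ganglia? Then less of it should also behave like buffer. We might have missed an earlier flare, but the new cohort would again be read at day 7. Nor can we blame too few rats, since the interval excludes a difference of the size we care about.

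That leaves a U-shaped response, in which 3 µg suppresses surgical inflammation by a third while 10 µg has no net effect. Two doses cannot strictly exclude this, but neither marker hints at it, and it would require opposing effects to cancel almost exactly at the dose we happened to choose.

We should therefore expect about three times the naive macrophage count, essentially the same as in both existing groups. We can be quite confident that it would not fall by a third, so we should not pay for the 3 µg cohort or book its staining.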